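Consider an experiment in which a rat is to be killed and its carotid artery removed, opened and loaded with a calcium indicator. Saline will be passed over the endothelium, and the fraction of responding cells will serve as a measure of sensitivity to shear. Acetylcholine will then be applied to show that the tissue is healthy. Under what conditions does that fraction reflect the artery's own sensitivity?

The method of killing is unspecified, although it is the first treatment the artery receives. Its importance follows from how each signal arises.

1. A flow signal requires the cell to detect shear, relay that information and raise its Ca²⁺.
2. An acetylcholine signal requires only the receptor and the steps after it.
3. A fault confined to the earlier steps of flow sensing therefore removes one signal and spares the other.
4. Euthanasia with the pentobarbital product Pentoject gives this pattern in excised rat carotids. Flow signalling almost disappears despite washing, while roughly nine in ten cells respond to acetylcholine. One possible explanation is blocked release of the endothelium's own acetylcholine.
5. A low flow count with a passed viability test thus cannot distinguish natural insensitivity from suppression. Dividing by the acetylcholine count corrects nothing, because that denominator stays high.

The interference must therefore be excluded before dissection. CO₂ leaves the response normal, and Euthatal at 200 mg/kg intraperitoneally also preserves it. For this experiment, specify approved CO₂ overdose, record during flow, and apply 100 nM acetylcholine last.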